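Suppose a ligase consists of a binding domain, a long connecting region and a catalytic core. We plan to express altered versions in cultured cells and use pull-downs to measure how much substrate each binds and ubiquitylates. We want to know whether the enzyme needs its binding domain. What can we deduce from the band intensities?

Each band combines background with a contribution from the added construct, which depends on its abundance and activity. We therefore calculate net signal = construct signal − empty-vector signal, using two or three doses to find matched soluble levels.

Now consider what each construct changes. A point mutant retains an altered domain, so it does not test absence. A bare core lacks the connecting region too, so it tests two losses together. Only a deletion confined to the domain tests that domain's absence alone.

These tests can disagree. In HEK293T cells, overexpressed DTX2 without its WWE domains binds and monoubiquitylates a tankyrase fragment, although the WWE point mutant induces no modification and the core does not bind.

It follows that we should run the deletion beside wild type and point mutant, scoring binding and modification separately. If it fails, folding must be confirmed before we infer a requirement. If it works at matched levels, we learn nothing about whether the intact enzyme uses the domain, and we report the remainder as sufficient in that assay.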